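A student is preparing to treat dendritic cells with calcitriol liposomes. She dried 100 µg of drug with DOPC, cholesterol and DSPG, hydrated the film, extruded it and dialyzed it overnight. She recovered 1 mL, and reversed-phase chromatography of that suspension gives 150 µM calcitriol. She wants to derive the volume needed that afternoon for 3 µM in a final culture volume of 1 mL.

The main phospholipid is unsaturated DOPC, which retains roughly 60% of film-loaded calcitriol. Retention near 2% is a concern with cholesterol-containing DSPC membranes, and she has used no DSPC. Her input could supply at most 2.4 × 100 / 1 = 240 µM, so 150 µM is unsurprising and already accounts for processing losses.

Dilution conserves the remaining drug, so stock concentration × added volume = target concentration × final volume. The addition is therefore 3 × 1,000 / 150 = 20 µL. She can mix this with 980 µL of culture and proceed as usual.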